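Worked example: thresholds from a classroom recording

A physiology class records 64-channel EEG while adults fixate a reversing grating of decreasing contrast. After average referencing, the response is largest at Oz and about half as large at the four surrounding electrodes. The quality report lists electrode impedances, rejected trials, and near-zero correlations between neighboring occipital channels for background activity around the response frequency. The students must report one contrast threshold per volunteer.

Keep the whole-head average and estimate the thresholds in the ordinary way. A small occipital reference is useful when a compact response rides on noise that neighboring electrodes share, since subtraction then cancels proportionally more noise than signal. Here the background is uncorrelated between neighbors, leaving nothing common to cancel. Subtracting their mean would discard about half the response while adding their independent noise. The students should therefore select the electrode with the best z-scores at high contrast and find where its response stops being significant, using the existing reference.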